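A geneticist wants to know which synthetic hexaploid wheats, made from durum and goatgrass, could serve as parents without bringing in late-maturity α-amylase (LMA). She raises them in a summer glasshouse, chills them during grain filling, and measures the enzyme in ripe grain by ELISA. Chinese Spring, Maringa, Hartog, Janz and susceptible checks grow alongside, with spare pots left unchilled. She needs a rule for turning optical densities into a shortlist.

Write each log optical density as y = b + g + e, where b is background, g is the increase due to LMA, and e is scatter. A cutoff should mark the upper edge of b + e. The convention C = mean(y) + 3 × SD(y) estimates that edge only if the negatives have g near zero after treatment.

Chinese Spring and Maringa, tall wheats with 7B (LMA-1) resistance, meet that condition unshocked. After a summer shock their g can become positive, raising C and admitting susceptible parents.

It follows that C should come from shocked Hartog and Janz, which normally stay low. Estimate their g in each run by subtracting the unshocked replicate mean from the shocked mean. Repeat the run unless that difference is small and shocked susceptible checks read clearly higher.

Nor can one seasonal correction serve every line. Warmth alone suppresses LMA in semi-dwarfs, but warmth before shock can enlarge g unevenly and change rankings. Retest summer-only failures unshocked at 22–23°C by day and 15°C by night.

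Evidence across laboratories is mixed, so check both the effect and C on your own synthetics.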